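Plant biologists ordinarily take solvent-treated cells as the zero for an inducible gene. With a gene for making the hormone auxin, however, background expression alone can stimulate callus growth. Induction then seems to achieve nothing, or even to inhibit, because the control already enjoys the benefit.

In yeast, an enzyme with a disabled active site can still halt growth when heavily expressed, suggesting that catalysis is irrelevant. Probably the mutant retains a trace of activity, multiplied by abundance. Each mistake begins with a zero that was presumed.

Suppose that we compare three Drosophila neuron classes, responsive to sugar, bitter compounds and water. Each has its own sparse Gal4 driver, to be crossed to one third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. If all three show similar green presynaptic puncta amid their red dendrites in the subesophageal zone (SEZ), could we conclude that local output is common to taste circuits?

All three experiments share one construct presumed dormant outside the chosen cells, so any residual activity would appear in each. The undriven reporter matches the uninduced plant gene, while sensitive imaging could magnify a trace as abundance probably does in yeast. A property of the stock would become a principle of taste circuitry.

This reporter can in fact stain the SEZ aberrantly with unrelated drivers. Gal4-independent expression is the probable, though unconfirmed, explanation, so the agreement itself is suspicious. Withhold the conclusion, cross the stock to flies lacking Gal4, and stain and image their progeny identically alongside the others. For each class, credit only puncta that follow its membrane-labeled branches and rise clearly above the variation among those controls.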